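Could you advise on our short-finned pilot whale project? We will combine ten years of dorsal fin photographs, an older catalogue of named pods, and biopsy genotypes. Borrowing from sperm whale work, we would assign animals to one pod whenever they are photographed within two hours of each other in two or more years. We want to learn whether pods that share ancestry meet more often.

That criterion ignores every day animals spend apart. In Eastern Caribbean sperm whales it can conceal mergers and subdivisions, so check for both in your pilot whales. Retain the old pod names and ask, year by year, whether pairs from different old pods share sighting days much less often than pairs from the same one, omitting mothers with their calves. A gap cannot distinguish real separation from patchy photography of a dispersed pod. Record lasting subsets and date any convergence. One related, merging pair can dominate a weak ancestry effect, so if you list such pods separately, run the test with and without that pair.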